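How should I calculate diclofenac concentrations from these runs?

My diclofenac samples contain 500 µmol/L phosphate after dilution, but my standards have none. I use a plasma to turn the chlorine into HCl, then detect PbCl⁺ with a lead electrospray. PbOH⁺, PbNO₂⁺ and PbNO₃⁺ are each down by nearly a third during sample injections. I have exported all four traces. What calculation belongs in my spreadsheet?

Most people would scale PbCl⁺ up to match the missing reagent ions, but you would read roughly 30% high. Expect to lose only about a tenth of your chlorine signal. Lead is chloride-selective, as aqueous formation constants suggest, so the PbH₂PO₄⁺ replacing those ions probably still makes PbCl⁺.

Run one diclofenac standard both clean and in 500 µmol/L phosphate. After subtracting blanks, multiply your sample concentrations by the clean response over the phosphate response. Then check recovery from a spiked sample, because this tolerance has only been established for model compounds.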